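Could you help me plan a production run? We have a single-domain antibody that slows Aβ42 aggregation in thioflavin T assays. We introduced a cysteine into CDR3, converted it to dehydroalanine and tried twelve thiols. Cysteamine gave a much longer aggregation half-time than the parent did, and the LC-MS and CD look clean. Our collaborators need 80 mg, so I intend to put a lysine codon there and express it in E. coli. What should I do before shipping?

Shipping the lysine mutant with the adduct's potency attached would credit it with activity it may not have. Assume that the improvement will disappear. A sensitive loop may not even retain the parent's activity.

Your hit passed through a planar alpha carbon, so thiol addition left a mixture of D and L epimers, while E. coli will supply only L. The D epimer might do the work, or the reactions might have shifted the loop. Neither explanation is proven, and clean LC-MS and CD data are compatible with both. The evidence is too limited to give odds, so test your own protein.

1. Make a small lysine batch first. In a single dilution series, assay the parent, the adduct, the mutant and mutant that has undergone both reactions. This is the deciding experiment, and the fourth sample reveals any benefit from treatment alone.
2. Place the adduct at adjacent positions to see whether any nearby positive charge suffices. Also treat the parent and confirm that its mass stays constant, to exclude reaction at native disulfides.
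3. Fit unseeded traces for k₊kₙ and k₊k₂, where k₊ describes elongation, kₙ primary nucleation and k₂ secondary nucleation. Measure elongation separately with about 30% preformed seeds. Adopt the mutant only if dose response and mechanism both match.
4. Until then, cost the order as modified cysteine precursor. At small scale, incubate reduced, desalted protein at 75–100 μM with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Follow with 500–1,000 equivalents of cysteamine for about an hour, setting both times by LC-MS. Reassay every larger batch, because epimers weigh the same.
5. For more potency, try close relatives such as dimethylated cysteamine, and check their melting temperatures.

As an optional, untested probe of the cause, alkylate the precursor with 2-bromoethylamine, which gives the same side chain purely as L.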